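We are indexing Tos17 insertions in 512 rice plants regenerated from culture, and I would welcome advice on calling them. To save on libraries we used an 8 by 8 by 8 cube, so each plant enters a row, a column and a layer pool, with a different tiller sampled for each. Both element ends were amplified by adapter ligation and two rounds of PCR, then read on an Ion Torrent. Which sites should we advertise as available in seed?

Advertise sites that recur in a plant's three pools, whichever end reveals them. Your cube and instrument still depend on PCR across individual junctions, each with its own efficiency. A poor junction stays poor in every pool, so a few reads in all three tillers are better evidence than thousands in one. Asking for both flanks or typical depth would mainly select insertions that amplify easily.

First confirm the element bases after the primer and map the adjoining flank. Tos17 duplicates five bases, so subtract four from reverse-read starts and combine the ends. Next, adjust each count by the ratio of the average library total to that library's total. Use stray reads in unrelated pools to choose a low threshold.

Assign a site when exactly one row, one column and one layer pass. Allow uneven counts. A site confined to one axis is probably a sector, while two axes warrant a direct PCR. Sites found everywhere are the original copies.

The extent of end bias depends on protocol, so tally one-ended sites among your three-axis calls. Then check their transmission in seedlings, along with some low-count sites.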